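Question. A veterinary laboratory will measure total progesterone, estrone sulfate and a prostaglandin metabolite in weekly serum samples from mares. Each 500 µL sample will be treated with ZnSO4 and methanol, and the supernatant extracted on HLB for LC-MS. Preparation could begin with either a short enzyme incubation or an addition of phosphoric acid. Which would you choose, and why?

Model answer. Only one fraction is analysed, although the claim concerns the entire sample. When a molecule's state decides which fraction it enters, the retained part is unrepresentative. Similarly, an antibody used to purify a sugar-coated protein can capture a subset with unusually complete sugars, possibly because the rest fold less well.

Here the selection favours analytes that stay dissolved when protein precipitates. Bound hormone may be missed, making a mare appear to have less than she does.

I would choose digestion with proteinase K. In plasma it improves recovery, probably by freeing bound analytes, whereas phosphoric acid can decrease it. I would use 0.4 mg/mL with 5 mM calcium chloride for 15 minutes at 37 °C, then precipitate and load the supernatant at about 25% methanol. For horse serum the benefit is only a suspicion, so I would first split a pool among enzyme, acid and no pretreatment, include an enzyme blank, and adopt digestion if it gives the best raw areas for the endogenous compounds.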